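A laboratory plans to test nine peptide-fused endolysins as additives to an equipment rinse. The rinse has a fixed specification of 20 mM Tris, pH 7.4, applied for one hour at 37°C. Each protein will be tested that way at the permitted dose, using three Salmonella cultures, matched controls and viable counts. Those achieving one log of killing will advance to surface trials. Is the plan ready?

Diverse candidates face one setting here, so some may perform well below their best, much as glial cells yield few dopamine neurons under a recipe used for fibroblasts. A fusion that fails in this Tris may indeed kill in HEPES or at pH 8.0, and a general verdict of inactivity would require crossing buffer, pH and time.

Such hidden ability changes a decision only if other conditions could be used. This rinse's composition and contact time are fixed, and the assay reproduces them. The laboratory should run the screen as written, advance the fusions that pass, and record the others as unsuitable for this rinse.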